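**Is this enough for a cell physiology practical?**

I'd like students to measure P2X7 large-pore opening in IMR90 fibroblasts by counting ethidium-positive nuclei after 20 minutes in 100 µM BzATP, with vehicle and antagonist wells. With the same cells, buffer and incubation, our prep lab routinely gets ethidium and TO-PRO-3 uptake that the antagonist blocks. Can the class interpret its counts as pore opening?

Yes. Ethidium falls short as evidence when nobody has shown that the cells also admit a larger dye under the conditions used. HCLE corneal monolayers, for instance, take it up with no detectable TO-PRO-3 entry. Your prep lab already sees antagonist-sensitive uptake of both in this exact setup, so another dye would just repeat the answer. Have students calculate the positive percentage among attached cells, confirm that it exceeds vehicle and drops with the antagonist, and interpret that response as large-pore opening. Run the practical as written.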